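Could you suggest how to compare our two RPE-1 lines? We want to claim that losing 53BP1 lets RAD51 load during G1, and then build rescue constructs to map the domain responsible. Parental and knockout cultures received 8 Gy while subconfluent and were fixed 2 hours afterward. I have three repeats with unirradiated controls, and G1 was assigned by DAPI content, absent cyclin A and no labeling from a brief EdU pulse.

Before cloning, establish where those G1 cells were when irradiated. G2 cells miss the EdU pulse and can divide carrying damage, so a leakier checkpoint in the knockout could mimic G1 loading.

Repeat both lines, sham and irradiated, with and without nocodazole from an hour before irradiation through fixation. Use the lowest concentration that accumulates mitoses without anaphases or telophases in shams, and verify that S/G2 foci still form. Score only 2N interphase G1 nuclei and subtract matching shams. Map domains if the difference between lines persists with division prevented.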